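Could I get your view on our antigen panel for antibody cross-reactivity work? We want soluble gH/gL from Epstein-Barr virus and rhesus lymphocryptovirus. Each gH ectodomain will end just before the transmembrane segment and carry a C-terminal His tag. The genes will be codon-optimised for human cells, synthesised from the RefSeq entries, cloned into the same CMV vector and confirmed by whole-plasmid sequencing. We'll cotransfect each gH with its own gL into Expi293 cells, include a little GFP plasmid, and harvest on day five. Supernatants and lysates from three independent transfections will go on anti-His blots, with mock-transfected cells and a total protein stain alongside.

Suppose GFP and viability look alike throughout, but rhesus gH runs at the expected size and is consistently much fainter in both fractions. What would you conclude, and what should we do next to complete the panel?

You could conclude that this pair of rhesus constructs yields less gH, but not yet that rhesus gH/gL is inherently hard to express. Similar GFP and viability argue against poor delivery or toxicity, and the shared vector and codon optimisation make transcription or codon use less likely causes. A simple secretion block should leave plenty in the lysate. Tag clipping is possible, although faint, full-sized protein in both fractions also fits poor folding followed by degradation.

What none of your controls tests is the starting sequence. Synthesis from RefSeq works when the entry encodes a functional protein, which is a safe bet for a virus as heavily sequenced as EBV. The rhesus reference rests on a much narrower base, so a sequencing error, misannotated start or isolate-specific defect could persist unnoticed. Whole-plasmid sequencing would only confirm that you had copied it faithfully.

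The expected size argues against a truncation in gH, but allows substitutions or a short stretch in the wrong frame. It also says nothing about gL, which is invisible on your blot. Because gH depends on gL for folding and export, a faulty gL could produce this pattern with a perfectly good gH. I can't be sure the reference is at fault, but if it is, changing signal peptides or scaling up could give you an incorrect antigen whose weak antibody binding would pass for a species difference.

Before optimising expression, align both rhesus proteins against independently determined rhesus lymphocryptovirus sequences, with EBV and other primate relatives alongside. Look for lost cysteines, altered signal peptides and abruptly divergent stretches in conserved regions. If independent sequences are unavailable, amplify and sequence both genes from infected-cell DNA. Rebuild any gene with a supported discrepancy and repeat your transfection. If both hold up, scale up the rhesus culture and compare the purified complexes at matched concentrations.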